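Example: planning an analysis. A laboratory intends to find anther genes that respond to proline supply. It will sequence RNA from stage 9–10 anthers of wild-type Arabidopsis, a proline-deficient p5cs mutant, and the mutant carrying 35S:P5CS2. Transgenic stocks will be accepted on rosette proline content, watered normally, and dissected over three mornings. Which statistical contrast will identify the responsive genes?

Solution. The label "high proline" is assigned in young plants and carried forward to a tissue that does not yet exist. A statistical model takes such labels on trust. If the labelled state has ended by sampling time, real responses are scored as absent.

The natural contrast is transgenic against mutant. Yet 35S-driven P5CS can lose expression around flowering, and proline then returns to about the mutant level, which in anthers is roughly a third of normal. A short gene list would be misread as indifference to proline, while excluding silent stocks could eliminate the transgenic group.

A usable contrast must therefore be created in the growth room. Mild salinity can restore floral proline in these plants without obviously adding to their pollen defects, an observation of narrow support and unknown mechanism. Divide each genotype between plain water and 100 mM NaCl (5.84 g per liter), applied twice a week from the beginning of flowering to the final dissection. Because salt changes transcription itself, compare salted transgenics with salted mutants.

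Before making libraries, measure proline in at least three inflorescence samples per group, and in anthers separately, since recovery in the flower need not extend to every tissue. Sequence anthers formed during treatment, provided that the salted transgenics stand well above the salted mutants and near unstressed wild type.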